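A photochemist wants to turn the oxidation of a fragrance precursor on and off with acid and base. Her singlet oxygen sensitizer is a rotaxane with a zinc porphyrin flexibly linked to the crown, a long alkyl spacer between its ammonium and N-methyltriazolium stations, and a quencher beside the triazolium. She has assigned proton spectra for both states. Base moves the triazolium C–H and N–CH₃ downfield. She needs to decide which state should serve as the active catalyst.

Quenching depends on proximity, which the methyl shift helps reveal. In each state, approximately,

δ = δ₀ − C − fP,

where δ₀ is the unshielded shift, C is shielding by the crown, f is the fraction of molecules with porphyrin near the triazolium, and P is the shielding from that contact. Since C applies only after shuttling,

Δδ = P[f(protonated) − f(deprotonated)] − C.

Without porphyrin, Δδ = −C, which is upfield. With a flexibly tethered porphyrin, expect about +0.6 ppm. In this model, a positive value requires more contact before deprotonation, implying a tightly folded dication that shuttling loosens.

An extended drawing therefore misleads. The protonated porphyrin probably already lies near the quencher, making the deprotonated form the better candidate for the active state.

First verify shuttling from the triazolium C–H (about +1.5 ppm), its adjacent CH₂ (+0.7 ppm) and the ammonium's flanking methylenes (−1.2 ppm). Then confirm that a porphyrin-free analogue gives a negative Δδ. Finally, measure singlet oxygen yields in both states, because the folding mechanism rests chiefly on calculations and both forms could remain quenched, particularly if the spacer is shortened.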